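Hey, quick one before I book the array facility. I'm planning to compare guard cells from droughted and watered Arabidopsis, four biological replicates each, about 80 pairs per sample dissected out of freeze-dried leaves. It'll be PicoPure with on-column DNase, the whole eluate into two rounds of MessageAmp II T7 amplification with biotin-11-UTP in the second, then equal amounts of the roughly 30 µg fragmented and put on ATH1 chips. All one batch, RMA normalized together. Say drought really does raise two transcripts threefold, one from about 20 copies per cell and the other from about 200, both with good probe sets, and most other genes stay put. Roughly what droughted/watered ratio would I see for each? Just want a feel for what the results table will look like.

The first thing I'd think about is whether two rounds of T7 treat your two transcripts equally. They probably won't, since length, sequence and priming can change recovery severalfold. But you're dividing each transcript by itself in the other condition, on the same probes, so that bias largely cancels. To distort the ratio, efficiency would have to change between 20 and 60 copies per cell, or between 200 and 600. Neither transcript is a big enough share of the pool to exhaust reagents on its own, so that's unlikely. Sampling isn't a serious threat either: 160 cells at 20 copies gives 3,200 molecules, and even 10% recovery leaves about 320, with roughly 6% counting noise.

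What wouldn't cancel is a systematic difference in the starting RNA, such as droughted tissue being more degraded or yielding much less. However, both sets are freeze-dried and processed together, ATH1 probes sit near the 3′ ends that amplification preserves, and equal loading plus RMA absorbs overall yield differences when most genes stay put. It would take a marked quality difference to hide a threefold change, and that should show in the aRNA size profiles and 3′/5′ ratios.

The array itself will compress things a little, because residual background contributes to both numerator and denominator. If that background were a quarter of the watered transcript's true signal, threefold would read as 2.6-fold. This affects the rarer transcript more, although 20 copies in a small cell should be comfortably detectable with a good probe set.

So expect both to come out near threefold, probably slightly under. My rough guess is 2.5 to 3 for the abundant transcript and 2 to 2.8 for the rarer one, or log2 changes of about 1 to 1.6, with most other genes near zero. I'd go ahead and book.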